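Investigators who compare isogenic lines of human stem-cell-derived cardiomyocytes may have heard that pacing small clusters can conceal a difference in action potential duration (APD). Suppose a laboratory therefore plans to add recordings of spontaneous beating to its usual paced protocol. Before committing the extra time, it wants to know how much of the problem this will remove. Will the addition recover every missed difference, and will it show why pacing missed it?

Spontaneous recording reveals the missed difference where the effect is known, namely in immature clusters of one genetic background carrying KCNH2 N996I with K897T on the same or the opposite allele. No general recovery rate follows from this. Pacing detects the corresponding difference with A561T, and other variants, backgrounds and mature cells need checking.

The benefit does not depend on knowing the cause. Most likely, one line drifts to a more depolarised voltage before each natural beat, altering channel availability, and a stimulus arrives too early for this to happen. Alternatively, paced cluster recordings may just lack sensitivity. Spontaneous beats help in either case, provided they receive a full analysis.

Declare spontaneous and paced APD at 90% repolarisation as endpoints in advance, with correction for two tests. Begin with stable, unstimulated perforated-patch recordings, using no holding current. Then apply 3 ms pulses at 1.2–1.3 times threshold, near 1 Hz, until APD is steady. In each condition, average ten or more consecutive beats for APD, cycle length, upstroke velocity and take-off potential. Maximum diastolic potential alone can miss the voltage difference.

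Two problems remain. First, spontaneous rate is uncontrolled. If the line with longer APD beats more slowly, compare clusters at overlapping cycle lengths, and validate any correction formula against paced data. Second, fast pacing can still lose slowly repolarising preparations, from about 2 Hz in clusters and 1.5 Hz in monolayers, so the fraction captured must be reported at every rate. Very slow pacing does not necessarily uncover a hidden difference.

Attributing a miss to pacing takes a further test of whether the gap between lines shrinks when the same clusters are paced. Without clear shrinkage, low sensitivity remains possible, and paced monolayers are the first thing to try.

The laboratory should add the spontaneous recordings, retain pacing for rate control and report both before calling two lines alike.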